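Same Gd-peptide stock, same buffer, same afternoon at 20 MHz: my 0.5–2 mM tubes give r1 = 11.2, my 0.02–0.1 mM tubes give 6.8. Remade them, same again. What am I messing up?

Probably nothing. My bet is that the peptide self-associates as its concentration rises, which even short, hydrophilic conjugates can do. Aggregates tumble more slowly, which raises r1 at 20 MHz, so both values could be real. Less likely, peptide is sticking to the plastic or glass, depleting the dilute tubes.

1. Measure about ten concentrations across 0.02–2 mM, plus buffer, at one temperature. Replicate the buffer and most dilute tubes, since a small blank error can fake a trend. Plot (1/T1 minus the buffer rate)/[Gd] against log concentration. A plateau followed by a rise suggests aggregation and locates its onset.
2. Transfer a dilute sample through several fresh tubes and remeasure. If its rate falls, switch to low-binding plastics and check the measured solutions by ICP.
3. If it remains unclear, compare dilute and concentrated samples by light scattering.

If aggregation holds up, report the curve and give each value with its concentration. Take the dilute plateau as the monomer's relaxivity. Without a plateau, your lowest reliable value is probably an upper bound.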